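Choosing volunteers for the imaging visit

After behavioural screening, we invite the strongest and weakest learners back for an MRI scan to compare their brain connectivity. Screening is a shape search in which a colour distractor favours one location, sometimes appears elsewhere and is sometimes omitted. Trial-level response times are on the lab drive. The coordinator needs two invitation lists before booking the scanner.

1. Calculate suppression (rare minus frequent location) and capture (rare minus distractor-absent) from separate rare-location trials. Ranking on suppression alone partly selects distractible people.

2. Regress suppression on capture and keep the residuals, which reduces that contamination.

3. Correlate odd-trial and even-trial residuals, correcting with 2r/(1+r). Repeat without bivariate outliers (squared minimum covariance determinant distance above 13.8), because a few extremes can create apparent stability.

4. Issue lists from the residuals only if useful reliability remains. Otherwise, postpone booking, since the groups would largely reflect noise.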